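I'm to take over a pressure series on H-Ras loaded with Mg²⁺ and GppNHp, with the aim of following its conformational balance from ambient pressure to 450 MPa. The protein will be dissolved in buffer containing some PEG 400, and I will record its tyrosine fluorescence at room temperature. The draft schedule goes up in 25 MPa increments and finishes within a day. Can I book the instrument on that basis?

Ras, PEG and a climb through 300 MPa make me think of the trouble with the P3₂21 crystals of this complex. In concentrated PEG, those lose their diffraction under continuous compression, although they can diffract well at higher pressure if they first sit overnight near 200 MPa. Whatever the reason for that, the thing being lost is crystalline order.

My protein will be dissolved. There is no lattice to lose, and fluorescence doesn't require the molecules to stay in register with their neighbors. A shift among conformations is simply what I hope to observe. An extra night partway up would tie up the instrument for no purpose.

So this needs only the usual care for a solution experiment. After each increment I'll let the temperature, pressure and signal settle before recording a spectrum. I'll subtract a buffer blank containing the same PEG, and repeat a few points on the way down to check reversibility.

I'll book the single day and run the series as drafted.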